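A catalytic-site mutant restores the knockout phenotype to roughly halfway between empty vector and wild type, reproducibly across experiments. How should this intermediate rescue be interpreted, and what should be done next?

The phenotype may have both catalytic and noncatalytic components, provided the mutant is really inactive and expressed like wild type. Halfway rescue doesn't mean each contributes half, because the readout may be nonlinear.

The alternative to exclude first is residual activity, since a few percent can go a long way when a protein is overexpressed or the response saturates. Some kinase mutants at the ATP-binding lysine leak, for example, and can look null for one phenotype while rescuing another. The mutant could also be less abundant, mislocalized or expressed in only some cells, making a fully noncatalytic rescue look partial.

Start by blotting parental, empty vector, wild-type and mutant cells for the protein and a direct substrate's modification. Dilute wild-type lysate into knockout lysate to check that you could see less than 10% of the normal signal. Substrate signal above empty vector suggests residual activity, while low protein points to dosage. Flow or immunofluorescence will reveal a mixed population.

Next, compare wild type, this mutant and a second mutant at a different catalytic residue (for a kinase, the magnesium-binding aspartate), titrated to around endogenous levels, in three independent experiments. If both mutants lack activity and plateau at the same partial rescue, you have good evidence for a noncatalytic role, which you can map with binding or domain mutants. If rescue disappears with the second mutant despite good expression and folding, the first was probably leaky.

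A selective inhibitor makes a useful cross-check, or a fallback if you have no substrate readout. With two separate functions, it should bring wild type down to the mutant's level and leave the mutant unchanged.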